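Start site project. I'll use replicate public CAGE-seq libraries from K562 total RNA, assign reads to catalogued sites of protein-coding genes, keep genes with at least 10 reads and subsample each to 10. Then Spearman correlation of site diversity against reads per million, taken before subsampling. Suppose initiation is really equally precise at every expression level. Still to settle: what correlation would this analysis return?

The signal begins as a capped 5′ end made at initiation, and it must survive in the cell to enter the library. CAGE of total RNA therefore weights each site by both its initiation rate and its transcript's lifetime. Could that create a trend? Decay that affects all of a gene's transcripts equally changes expression but leaves site fractions intact. A correlation requires lifetimes to differ among sites within genes, in a way that tracks expression across many genes. The most unstable products, such as upstream antisense and enhancer RNAs, are largely outside this analysis, while nearby starts of a coding gene usually yield nearly identical mRNAs. Some alternative leaders do alter stability, but a substantial overall trend is unlikely from these alone.

After cap capture and mapping, reads outside catalogued sites are left behind. This removes much of the signal from processed or recapped fragments, but a catalogue may also list more minor sites for highly expressed genes. Such sites would need to carry an appreciable share of reads to matter. A site used 1 percent of the time is absent from about nine in ten samples of 10 reads, and a broad catalogue should contain the major sites of most genes passing the threshold. Any resulting positive bias should be small.

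The remaining reads are then counted. Unequal depth would make abundant genes look more diverse, but a random 10 drawn without replacement from 10,000 reads has the same sampling distribution as 10 reads obtained directly. Diversity is underestimated equally at every expression level, by 10 percent on average for the Simpson index. Taking reads per million beforehand preserves the expression ranking without restoring that bias.

The analysis should return a Spearman correlation close to zero in each replicate. With roughly 10,000 genes, sampling scatter would be about 0.01, and small residual effects of stability or annotation could add a few hundredths.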